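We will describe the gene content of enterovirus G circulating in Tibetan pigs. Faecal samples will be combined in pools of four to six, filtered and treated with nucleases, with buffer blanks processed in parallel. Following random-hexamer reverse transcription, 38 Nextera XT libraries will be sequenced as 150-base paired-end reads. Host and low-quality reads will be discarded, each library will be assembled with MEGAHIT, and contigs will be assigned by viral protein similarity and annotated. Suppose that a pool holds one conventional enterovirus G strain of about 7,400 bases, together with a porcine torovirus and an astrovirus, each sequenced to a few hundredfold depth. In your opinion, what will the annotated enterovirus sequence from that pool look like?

A few hundredfold depth is ample for assembling a 7,400-base RNA genome from paired 150-base reads. Random priming and tagmentation give uneven coverage, but at this depth internal gaps are unlikely. With only one enterovirus G strain in the pool, there are also no close relatives to fragment the assembly or blend into a mosaic.

The torovirus deserves a thought, because some natural enterovirus G strains carry a torovirus-like papain-like protease gene at the 2C/3A junction. Could the assembler create such an insertion here? It would need substantial stretches of near-identical sequence, or well-supported chimeric reads, linking the genomes at both ends of the insert. A conventional enterovirus shares no such stretches with torovirus or astrovirus. Occasional library chimeras have scattered junctions and would be outweighed by hundreds of reads supporting the correct path. The three viruses should therefore assemble separately.

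I expect one near-complete enterovirus G contig of roughly 7,300 to 7,400 bases, probably missing a few tens of bases at the ends, where Nextera coverage falls away. It will have a 5′ untranslated region of roughly 800 bases containing the internal ribosome entry site, a polyprotein reading frame of about 2,170 codons, and a short 3′ untranslated region. The polyprotein will be annotated in the usual order, VP4, VP2, VP3, VP1, 2A, 2B, 2C, 3A, 3B, 3C and 3D, with no torovirus or astrovirus insert.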